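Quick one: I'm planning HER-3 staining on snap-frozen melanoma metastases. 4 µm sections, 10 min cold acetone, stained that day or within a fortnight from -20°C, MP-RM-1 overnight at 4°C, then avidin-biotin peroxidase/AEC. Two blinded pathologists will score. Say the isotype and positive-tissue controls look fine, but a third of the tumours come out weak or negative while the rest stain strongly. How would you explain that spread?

The spread most likely reflects real differences in HER-3 expression between the metastases. Melanomas vary considerably in this receptor, so two thirds strong and one third weak or negative is quite believable.

HER-3 tends to track with differentiation state. More melanocytic, SOX10-positive tumours generally express it, while dedifferentiated ones often have much less. Previous treatment can contribute too, since BRAF or MEK inhibition can increase its expression. Your staining alone won't tell you which of these lies behind a particular case.

The one handling difference I considered is that some slides are stained at once and others wait in the freezer. For that to explain your result, a strong signal would have to all but disappear within two weeks at -20°C. Acetone-fixed cryosections are routinely kept dry at that temperature for such periods, and any fading should be slight, far short of the gap between strong and negative. I wouldn't attribute the pattern to storage.

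The rest of the setup supports taking the scores at face value. Frozen tissue avoids formalin masking, the positive tissue shows that the antibody and detection work, and the clean isotype argues against nonspecific staining in the strong cases. Blinded scoring limits reader bias.

I'd report heterogeneous HER-3 expression, strong in about two thirds of metastases and low or undetectable in the remainder, giving intensity, percentage of positive tumour cells and agreement between the two pathologists.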